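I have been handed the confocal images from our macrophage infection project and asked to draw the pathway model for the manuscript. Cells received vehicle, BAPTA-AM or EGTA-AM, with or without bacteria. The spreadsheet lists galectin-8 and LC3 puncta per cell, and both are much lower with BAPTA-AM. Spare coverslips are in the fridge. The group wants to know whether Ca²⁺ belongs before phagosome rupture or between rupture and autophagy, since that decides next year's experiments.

Where I draw the arrow depends on whether the chelated phagosomes still broke. This spreadsheet cannot tell me, because galectin-8 recruitment can need local Ca²⁺ leakage. LC3 recruitment is also vulnerable to BAPTA-AM, so their agreement is no reassurance.

I need galectin-3, which still reaches damaged membranes under chelation. I will stain the spares for both galectins and an organelle marker, segment the channels independently, and count every galectin-3-positive compartment per cell. For each arm, I will take the infected mean minus the uninfected mean, then compare arms within each independent experiment. Galectin-8 gets its own panel as a response, showing the fraction of galectin-3-positive compartments it reaches.

If galectin-3 holds or rises, I will provisionally put Ca²⁺ between rupture and recruitment. A rise could mean more injury or poorer repair. If both galectins fall, I want reduced release of preloaded dextran before placing Ca²⁺ upstream. Any claim about small lesions needs dextran as well, since galectin-3 mostly sees extensive damage.

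The arrow stays dashed, because the mechanism is unknown and off-target chelator effects remain possible.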